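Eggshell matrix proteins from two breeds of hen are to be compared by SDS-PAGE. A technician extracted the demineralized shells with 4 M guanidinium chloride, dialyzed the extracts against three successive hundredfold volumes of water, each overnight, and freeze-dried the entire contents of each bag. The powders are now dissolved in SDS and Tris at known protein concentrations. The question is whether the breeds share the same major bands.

The usual approach is to boil in Laemmli buffer and run without stopping, which falls short when molar guanidinium reaches the wells. Whether that flaw applies can be derived from the sample's history.

Guanidinium forms an insoluble salt with dodecyl sulfate, and high ionic strength impairs stacking. Some protein apparently migrates in before the deposit matters. It follows that such samples should share one concentration, near 3 M, and run at 80 V until the deposit has formed and the dye is in the stacking gel. Flushing with the power off and changing the buffer then remove the obstruction and salt.

Each of those steps presupposes that guanidinium is still present, but these extracts were dialyzed. At equilibrium, each bath lowers its concentration about a hundredfold, so three baths leave roughly 4 M/100³, or 4 µM. Even a thousand times that residue would be only 4 mM, far below the molar range.

The ordinary procedure is therefore correct. The technician should add sample buffer, boil, load equal protein masses, run continuously, and compare the breeds after staining.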